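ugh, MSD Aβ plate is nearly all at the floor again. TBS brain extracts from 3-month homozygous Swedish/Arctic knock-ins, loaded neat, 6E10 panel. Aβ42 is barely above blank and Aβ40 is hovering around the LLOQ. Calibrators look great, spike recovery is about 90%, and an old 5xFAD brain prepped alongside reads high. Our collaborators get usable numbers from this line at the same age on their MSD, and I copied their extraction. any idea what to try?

Try the 4G8 panel, and ask your collaborators which detection antibody and fraction produced their numbers. Although its epitope spans the Arctic site, 4G8 still binds and can be more sensitive than 6E10 in young Arctic knock-in brain. The gain is uncertain for your line, so run both on the same pooled extract, starting neat, and check linearity and spike recovery for each peptide. 4G8 may still under-read Arctic Aβ, so absolute concentrations need Arctic standards.

Your TBS extracts may also contain very little measurable Aβ. Arctic Aβ aggregates readily, so it pellets or hides its C-terminus from the capture antibodies. Your controls show the assay works, but an old 5xFAD brain would read high even with poor extraction or sensitivity.

- Test the pellets. Extract them, or spare tissue, in 5 M guanidine for four hours, spin, and run at 1:20, 1:50, 1:200 and 1:1,000 with guanidine-matched calibrators. A strong signal means the Aβ was in the insoluble fraction.
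- Check that your allele has humanised Aβ. Unlike 4G8, 6E10 barely sees mouse Aβ, which neither your spike nor 5xFAD would reveal.
- Swap extracts with your collaborators. If theirs reads well on your plate, compare tissue-to-buffer ratio, spin and tubes, and recheck your genotypes. If it only reads well on theirs, the difference is the assay.

If you need the soluble pool, homogenise in five volumes, use low-bind tubes and assay fresh. Should that still sit at the floor, try 0.2% diethylamine in 50 mM NaCl, neutralised after spinning, or report guanidine-extractable Aβ.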